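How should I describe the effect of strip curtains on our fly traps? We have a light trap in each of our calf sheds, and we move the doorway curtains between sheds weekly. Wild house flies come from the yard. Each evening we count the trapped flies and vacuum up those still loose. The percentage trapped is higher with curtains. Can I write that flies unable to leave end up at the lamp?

Such percentages arise from two counts, trapped flies (T) and loose flies (R), and T/(T+R) climbs whenever R falls proportionally more than T. Curtains could cause that just by keeping flies outside. Estimate curtained-to-open ratios for T, R and their sum, with confidence intervals, allowing for shed and date. If T is flat or lower while R drops, report fewer loose flies and no demonstrated gain in capture. If T rises and the sum holds, your explanation is plausible. The evidence comes from mosquito huts and is mixed, so check your own sheds' counts.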